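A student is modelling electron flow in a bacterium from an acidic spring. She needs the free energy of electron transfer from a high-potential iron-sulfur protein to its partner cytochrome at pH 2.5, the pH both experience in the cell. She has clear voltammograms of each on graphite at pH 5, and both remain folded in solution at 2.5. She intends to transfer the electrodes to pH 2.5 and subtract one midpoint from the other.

Question 1. What must she establish before calculating the free energy?

She must show that each protein works on graphite at pH 2.5. Neither habitat nor solution stability guarantees this, because an adsorbed protein can be irreversibly inactivated at its own physiological pH. Since ΔG = −nF(E_acceptor − E_donor), an unreliable midpoint passes straight into her model.

She should finish the essential measurements at pH 5, then move towards 2.5 in small increments, preparing a new film each time. Every film goes back to 5, where recovery equals final peak area divided by initial peak area, both baseline-subtracted. A control receives matching exchanges at constant pH. Recovery clearly below the control marks the limit. Collapsed waves supply no midpoints, and unrecovered films are discarded.

Question 2. If the iron-sulfur wave disappears and stays absent, how can she find out why?

She should confirm the fold and cluster in solution at that pH by circular dichroism and visible absorption. Next she repeats the voltammetry beneath a dialysis membrane, which retains the protein, and with added salt, which screens electrostatic effects. Continued failure with intact spectra implicates the electrode. Surface infrared spectroscopy then separates absent protein from protein that remains with shifted amide bands. Reorientation also shifts bands, so she must read them alongside electroactivity. Structural change is the probable mechanism, but direct evidence for it is sparse.

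Question 3. What can she still learn if pH 2.5 is beyond the limit?

If the cytochrome tolerates the surface, she can preincubate the proteins in equimolar amounts, trap them under the membrane, and scan at about 2 mV/s. Fast scans can hide mediated transfer. Her controls are each protein alone, a non-partner and a redox-inactive variant. A specific mediated peak supports electron transfer at pH 2.5, but its position depends on kinetics and cannot enter the equation. That calculation needs another measurement, such as a solution redox titration.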